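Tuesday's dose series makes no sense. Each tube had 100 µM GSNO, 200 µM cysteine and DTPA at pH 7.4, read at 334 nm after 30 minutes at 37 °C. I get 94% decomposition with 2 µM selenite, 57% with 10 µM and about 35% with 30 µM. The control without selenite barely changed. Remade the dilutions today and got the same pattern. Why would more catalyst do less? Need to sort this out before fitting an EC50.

Most likely the higher doses finished early, and you are reading secondary products. With cysteine and about 10 µM selenite or more, GSNO can be gone in roughly five minutes. Broad absorbance then builds up, possibly from colloidal selenium, mimicking leftover GSNO. Your starting absorbance is only about 0.09 in a 1 cm cell, so an extra 0.04 makes a finished reaction look half done.

To test this, record spectra every 30 seconds at 10 and 30 µM. Look for the 334 nm band disappearing, then a rebound with a raised baseline at 400 to 450 nm. Judge extent from the minimum, as a lower bound, or measure GSNO by HPLC. Run each dose without GSNO too, but don't simply subtract these blanks, since GSNO may change the products. Subtracting a 500 nm reading won't fix it either.

If the band persists, selenite may have used up your cysteine. Add more to 1 mM and look for a restart. Give the selenite-free control the same addition, since cysteine itself reacts with GSNO.

Don't fit an EC50 to these data. Repeat with 1 to 2 mM fresh cysteine and roughly 0.05 to 10 µM selenite, and fit initial rates, since 2 µM already takes the endpoint almost to completion.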